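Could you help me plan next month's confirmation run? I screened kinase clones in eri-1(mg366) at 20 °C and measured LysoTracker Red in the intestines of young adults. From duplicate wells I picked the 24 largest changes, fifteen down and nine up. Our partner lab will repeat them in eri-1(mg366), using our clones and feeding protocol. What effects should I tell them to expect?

Quoting your screen values would overstate the effects, because picking extremes also picks favorable noise. Tell them to expect the same directions, somewhat smaller changes, and some hits that vanish.

Strong reversals deserve their own forecast when hits move from an enhanced strain into wild type, where knockdown depth and the tissues reached can differ. Your partners are keeping both strain and protocol, so ordinary replication is appropriate. Have them run independent, stage-matched replicates, normalize to their own empty-vector wells, and size the experiment for effects below your estimates.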